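A tagged protein running as a single subunit on a gel seems good evidence that it was single all along. But proteins treated with polysulfide can be entirely paired before tagging. The tag probably breaks their delicate sulfur bridges, and it takes an untagged portion to reveal the pairs.

Geneticists can be fooled into overcounting. Copy a long and a short version of a gene's message together by PCR, and mismatched partners zip up into looped hybrids. Two versions can then give four bands. The chemistry is different, but in both cases preparing to look changes what there is to see.

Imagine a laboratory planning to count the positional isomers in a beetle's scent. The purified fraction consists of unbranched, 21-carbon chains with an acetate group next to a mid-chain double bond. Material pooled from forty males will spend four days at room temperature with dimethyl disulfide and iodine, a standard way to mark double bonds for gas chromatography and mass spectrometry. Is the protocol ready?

Once again, the count comes after a reaction, which may rearrange a sensitive molecule as well as mark it. The acetate resembles the breakable bridge, and its replacement products would be the surplus bands. A single scent compound might be announced as a blend.

There is good reason for suspicion. In fatty esters with this arrangement, the main products lose acetate, gain one sulfur-containing methylthio group at either of two positions, and retain a double bond. Products with three such groups remain minor even after four days. The corresponding alcohols mostly take up the usual two, but acid hydrolysis destroys that product and leaves chiefly the misleading pair.

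The laboratory should first process a pure, closely matched synthetic acetate. Two isomers weighing 12 units less than the starting compound would show the same exchange at work. It should also hydrogenate some untreated scent over Adams' platinum catalyst and locate the oxygen from the fragments. Within the three-carbon stretch marked by sulfur, oxygen identifies one end, and the original double bond lies between the remaining two carbons.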